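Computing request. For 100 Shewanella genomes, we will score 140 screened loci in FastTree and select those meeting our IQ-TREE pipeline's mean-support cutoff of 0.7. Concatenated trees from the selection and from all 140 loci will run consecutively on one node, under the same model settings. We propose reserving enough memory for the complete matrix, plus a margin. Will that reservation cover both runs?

Colleague's comment. A threshold moved between programs can admit far more than intended, which would upset any budget based on the expected yield. That may well occur here, as FastTree's supports are much higher than IQ-TREE's, and 0.7 can retain nearly all loci instead of about half.

This reservation, though, assumes no yield. It is sized for all 140 loci, the selection cannot exceed that, and the jobs never overlap. The pass rate bears on what the selected tree means, but cannot raise the memory ceiling. Take IQ-TREE's memory estimate for the complete matrix, add the proposed margin, and book the node.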